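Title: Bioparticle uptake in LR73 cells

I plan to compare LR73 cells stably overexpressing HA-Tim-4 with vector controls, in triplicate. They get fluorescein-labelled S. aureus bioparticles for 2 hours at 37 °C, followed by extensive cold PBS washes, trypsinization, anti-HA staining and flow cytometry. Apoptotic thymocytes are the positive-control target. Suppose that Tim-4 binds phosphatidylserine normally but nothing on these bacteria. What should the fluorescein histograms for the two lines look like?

Following the fluorescein from the dish to the cytometer, most of it leaves in the washes. The rest is either inside cells or stuck to them, since cold PBS and trypsin will not remove every adherent particle. Internalized fluorescein dims as phagosomes acidify, while surface particles stay bright, so your signal measures cell association, weighted towards the surface. That would matter if Tim-4 captured bacteria, but under your assumption both lines should retain and quench them similarly. Trypan blue quenching of an aliquot would show how much is external.

Could overexpression make the cells generally more phagocytic? To separate the histograms, it would have to appreciably increase capture or ingestion of particles it cannot bind. Tim-4 acts mainly as a phosphatidylserine tether, with a short cytoplasmic tail and little signalling of its own, so a large ligand-independent effect is unlikely. Bacteria could also ride in on phosphatidylserine-bearing debris, but healthy cultures without added thymocytes should supply too little to matter.

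At harvest, trypsin may clip an extracellular HA tag, leaving some expressing cells looking negative. This would not remove their internal fluorescein, but a tight HA gate could select an unrepresentative subset. Compare all live singlets first, with free bacterial clumps gated out and the HA fluorophore compensated.

I would expect the two fluorescein histograms to essentially overlap. Each should have a population near autofluorescence and a brighter shoulder or tail from background binding and uptake, whose size depends on the particle dose. The percentage positive and the median intensity should be similar between lines, with no consistent trend against HA level. Apoptotic thymocytes, by contrast, should give a clearly larger positive fraction in the Tim-4 line.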